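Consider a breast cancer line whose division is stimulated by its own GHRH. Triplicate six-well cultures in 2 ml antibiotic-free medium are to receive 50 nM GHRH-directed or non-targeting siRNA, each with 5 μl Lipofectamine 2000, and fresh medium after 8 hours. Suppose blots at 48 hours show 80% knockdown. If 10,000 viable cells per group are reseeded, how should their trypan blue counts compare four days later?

Since these cells use their own GHRH to stimulate division, removing most of it should weaken that drive. One concern is that Lipofectamine and short duplex RNA can themselves injure cells or slow growth. To mimic your effect, though, they would have to harm the GHRH group substantially more than the control. Both receive the same lipid and RNA doses, these are ordinary amounts, and you change the medium at eight hours and reseed equal viable numbers. Shared toxicity should therefore affect both similarly. A sequence-specific off-target effect remains possible, and a second GHRH siRNA would address it.

The other concern is that silencing fades as cells divide, since you count six days after transfection. Knockdown of 80% at reseeding should still cover much of the growth period, and cells that recover late will not regain the divisions they missed. This would narrow the gap but is unlikely to erase it.

You should therefore count fewer viable cells with GHRH siRNA than with non-targeting siRNA, probably with both above 10,000 and few blue cells in either. The reduction need not be 80%, because it depends on how much growth relies on GHRH. As an illustration, losing one of three doublings would give 40,000 cells against 80,000.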